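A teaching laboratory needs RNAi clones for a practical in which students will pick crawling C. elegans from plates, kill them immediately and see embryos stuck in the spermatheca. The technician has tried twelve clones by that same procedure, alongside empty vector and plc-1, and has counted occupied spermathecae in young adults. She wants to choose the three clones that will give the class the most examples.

Let q be the probability that a spermatheca holds an embryo when a crawling worm is killed. If k of m examined spermathecae are occupied, k/m estimates q. A student who inspects s spermathecae prepared in the same way can expect sq examples. The best clones are therefore those with the largest q.

Everything that empties the organ contributes to q, including any assistance from body movement. That becomes a problem when a normal count is used to rule out a role in contraction, because a knockdown may clear embryos on the plate yet fail under immobilization. Such a conclusion needs movies of immobilized animals.

Here, the class will use worms that crawl until they are killed, just as the technician's did. Any help from movement is present in both settings, and k/m estimates exactly the quantity she needs. A clone that traps only under immobilization would be of no use in the practical.

She should confirm that plc-1 gives nearly complete occupancy, rank the clones by k/m, and take the top three, provided they clearly exceed empty vector. No filming is needed.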